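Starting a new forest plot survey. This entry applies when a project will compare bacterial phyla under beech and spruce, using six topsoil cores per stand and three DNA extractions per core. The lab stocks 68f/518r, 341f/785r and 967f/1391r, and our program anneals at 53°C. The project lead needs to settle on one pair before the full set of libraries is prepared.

1. Score each pair by mismatch totals and by PrimerProspector's weighted score, because they flag different gaps. The totals may follow sequencing more closely.

2. Sequence the same replicate extracts with all three pairs, since coverage alone misranks them. Under these conditions, 967f/1391r yields roughly double the richness of the better-covering 68f/518r.

3. Quantify total bacteria, dominant groups and supposedly missed groups in those extracts by qPCR. Divide group copies by total copies to obtain a figure comparable with read share.

4. Flag differences beyond replicate variation in both directions, because prediction can get the sign wrong. In forest soil at 53°C, 967f/1391r overrepresents Bacteroidetes relative to qPCR despite covering them poorly on paper. A search for losses alone would overlook this.

5. When an important group is flagged, assay a mock community both ways and replace the primers that miss its composition. Disagreement alone does not identify the faulty assay.

6. Adopt 341f/785r, which leads these pairs in coverage, richness and qPCR agreement in forest soil, unless your pilot favors another on agreement, equal-depth richness and organelle reads together.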